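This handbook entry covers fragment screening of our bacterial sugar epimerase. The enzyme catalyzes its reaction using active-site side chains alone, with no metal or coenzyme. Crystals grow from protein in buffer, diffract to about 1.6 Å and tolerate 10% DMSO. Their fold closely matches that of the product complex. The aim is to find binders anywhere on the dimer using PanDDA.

1. Use the existing apo crystals. Apo screens can drown in false events when a missing cofactor leaves its binding loops mobile, which calls for co-crystallizing with that cofactor. This enzyme uses none, so there is nothing to restore.
2. Keep substrate and product out, because fragments need access to their pocket.
3. Collect the usual 40 or so solvent-only datasets, because PanDDA needs a reproducible ground state for comparison.
4. Soak the library and inspect the event maps as normal, since each event must fit a fragment before it counts as a hit.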